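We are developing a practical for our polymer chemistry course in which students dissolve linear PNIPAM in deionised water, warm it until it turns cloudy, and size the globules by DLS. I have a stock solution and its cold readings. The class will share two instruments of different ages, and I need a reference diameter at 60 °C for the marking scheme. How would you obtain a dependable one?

Most people would warm the solution in small increments, wait at each, and treat the final plateau as the true diameter. However, free PNIPAM forms larger globules under slow heating and smaller ones under fast heating. Either can remain steady in water, so a plateau does not establish a unique size, and your two instruments could disagree while both work perfectly.

Define the reference by its heating history. Choose a rate that both instruments can deliver to the sample, about 10 °C/min or more. Read five times at 25 °C, heat without stopping to 60 °C, settle for about 30 seconds, and read five times again. Cool, confirm recovery, and run three to five cycles to establish the spread.

Have everyone use one concentration, since stronger solutions give larger globules. Keep salt out, because it can drive aggregation into the micrometre range over hours.

Students should state their rate, weighting, medium and time since heating beside each diameter. Make the transition temperature a separate exercise, stepping by 1 °C from 30 to 36 °C.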